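Dear colleague,

Slow electrical stimulation of a rat brain slice is meant to measure how far its synapses can weaken. That ability takes hours to emerge after dissection, and longer in aged tissue. Test young and old at four hours, and you find an age deficit that has largely vanished two hours later.

Something similar troubles people who isolate sugar-binding proteins by repeatedly capturing the phages that carry them. Rare binders may gain ground so gradually that none turns up after the usual three or four rounds, although further rounds would find them. In each case, the experiment closes before the stragglers arrive, which brings me to your project.

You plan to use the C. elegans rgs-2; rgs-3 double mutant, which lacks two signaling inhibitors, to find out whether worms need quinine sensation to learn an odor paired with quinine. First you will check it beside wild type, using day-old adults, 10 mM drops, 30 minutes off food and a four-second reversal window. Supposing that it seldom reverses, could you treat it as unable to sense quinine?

You would be inferring a permanent inability from one look at an impaired animal, and impairment can simply lengthen the time needed. Your double mutant is the aged slice, and your half hour is the third round of capture. If it later learned the odor, you might conclude that learning needs no quinine sensation, when it could sense quinine during training.

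What my examples couldn't tell you is that the defect changes sign. Single mutants go from poor avoidance to hypersensitivity by 30 minutes off food. The double becomes hypersensitive to 1 mM at about 45, and avoids 10 mM normally at about 60.

Please run the double, both singles and wild type at 10, 30, 45 and 60 minutes, with buffer and both doses. Use separate animals for each time, at least 40 per condition across three days. Plot each mutant's difference from equally deprived wild type, and keep going past the hour if it is still climbing.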